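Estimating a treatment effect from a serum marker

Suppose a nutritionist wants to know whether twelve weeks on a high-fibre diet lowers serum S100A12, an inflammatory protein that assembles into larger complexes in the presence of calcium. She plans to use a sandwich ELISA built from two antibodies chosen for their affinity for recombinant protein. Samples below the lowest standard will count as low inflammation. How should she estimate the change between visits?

Any estimate depends on low readings being real. One nanobody pair binds purified C1r/C1s tightly, yet detects serum C1r, also part of a calcium-dependent complex, only with EDTA added. Her antibodies might behave similarly.

She should first plate serum, S100A12-depleted serum and non-saturating purified S100A12 in duplicate, with and without 5 mM EDTA. If EDTA raises the serum signal, leaves depleted serum near blank and preserves detection of purified protein, she adopts it. Otherwise she omits it. After validating recovery and agreement between dilutions, she should calculate each participant's change using that one diluent throughout.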